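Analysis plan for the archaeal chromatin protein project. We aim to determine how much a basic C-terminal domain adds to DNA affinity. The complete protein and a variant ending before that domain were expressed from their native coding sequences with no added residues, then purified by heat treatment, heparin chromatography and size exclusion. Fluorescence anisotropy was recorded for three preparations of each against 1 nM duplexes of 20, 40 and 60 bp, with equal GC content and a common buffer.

Anisotropy curves arise because labelled DNA tumbles more slowly when protein binds, and they reflect all the surfaces making contact. With fusion proteins, an appended tag can obstruct a secondary surface and penalize the shortened variant disproportionately. Our proteins carry no added residues, so there is no tag to move or remove, and the standard pairwise analysis will be used.

Each curve will be fitted for KD with free baseline and plateau values, allowing for protein depletion where binding is tight. We will inspect residuals for departures from the model. Where binding is too weak to approach saturation, we will report a lower bound on KD.

The primary outcome will be the variant's KD divided by the complete protein's KD at each duplex length. Confidence intervals will be calculated from log KD, with preparations as replicates. Size exclusion profiles will be reviewed for altered assembly.

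A ratio reliably above one will mean that the domain contributes at that length. Absence of detectable binding at all three lengths will mean that it is required under these conditions.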